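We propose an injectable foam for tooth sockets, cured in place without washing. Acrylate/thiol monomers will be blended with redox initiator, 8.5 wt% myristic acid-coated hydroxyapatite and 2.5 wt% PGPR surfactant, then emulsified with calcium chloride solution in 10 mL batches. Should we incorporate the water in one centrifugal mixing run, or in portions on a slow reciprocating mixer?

Review: Both options begin with two stabilizers sharing the oil before there is any water to stabilize. Solid particles hold droplets apart only when they are suitably wetted by both liquids, and a surface-active molecule that meets them first can upset that balance. This is probably why PGPR premixed with coated hydroxyapatite can prevent a stable emulsion. You might then reject a usable composition. Saving the PGPR until all the water is in preserves stability, but at this dose it can leave sealed pores that cells could not enter.

Take the second option. Centrifugal mixing suits dispersing the powder but may fail to emulsify this mixture, and portions let you introduce the surfactant partway, when most particles are thought to be anchored and fresh interface is still to come.

Leave PGPR out of the initial blend and dilute it with an equal mass of thiol, counted in the formulation. Divide the aqueous phase, about 68% of the total volume, into three. Shake in two portions, add the diluted PGPR, shake in the third, and cure. The evidence is qualitative and laboratories disagree, so budget for an equal-dose comparison with first and last addition, judged by emulsion stability and by windows in electron micrographs of fractured foam.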